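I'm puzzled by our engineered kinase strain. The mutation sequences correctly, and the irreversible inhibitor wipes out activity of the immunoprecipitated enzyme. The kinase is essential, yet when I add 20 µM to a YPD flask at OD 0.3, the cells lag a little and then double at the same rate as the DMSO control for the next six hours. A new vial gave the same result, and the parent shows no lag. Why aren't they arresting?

My best bet is that the inhibitor is being used up in the flask. The mutant-specific lag suggests it gets in and hits the kinase, but irreversible binding only disables the molecules already there. Reactive inhibitors can be consumed by thiols and other nucleophiles in YPD and in the cells, and once free drug runs low, newly made kinase can restore growth within about one cell cycle. A new vial would behave the same way.

Test sensitivity on agar, where a few cells draw on a large reservoir of drug and can stay arrested for days. Spot serial dilutions of mutant and parent on inhibitor (about 10 µM for CMK, otherwise titrate) and DMSO plates. After two to three days, only the mutant on drug should grow poorly or not at all. This may not hold for every kinase, compound or lab, so compare both formats.

The next possibility is efflux, with pumps such as Pdr5 lowering the internal concentration after the initial hit. The third is that inhibition persists but is incomplete, since many essential kinases can support growth on a small fraction of their activity. Your immunoprecipitate assay shows that the enzyme is sensitive, but not that it stays inhibited in cells. Recovery this fast is not suppressor selection.

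To tell these apart, split a recovered culture and give half another 20 µM. At the same time, filter some of its medium and add fresh mutant cells, with spent DMSO medium, with and without fresh drug, as controls. If the used medium no longer causes a lag and redosing does, the drug is being lost. If the medium still works and the recovered cells ignore redosing, suspect efflux or adaptation. Preincubating drug in cell-free YPD for two hours will show whether the medium alone is responsible.

If you need liquid, I'd start at OD 0.05 in synthetic medium, compare 20 and 50 µM, and redose every 20 to 30 minutes, keeping total DMSO matched and below 1%. Treat the parent identically to catch off-target toxicity. Blot a substrate's phosphorylation before dosing, at 15 minutes and through 90 minutes to see whether inhibition holds. Check cell counts and budding, because arrested cells can keep enlarging and raising the OD.

If efflux is the problem, delete PDR5, or PDR1 and PDR3. If residual activity still supports growth, lower the kinase's expression or add an auxin-inducible degron.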